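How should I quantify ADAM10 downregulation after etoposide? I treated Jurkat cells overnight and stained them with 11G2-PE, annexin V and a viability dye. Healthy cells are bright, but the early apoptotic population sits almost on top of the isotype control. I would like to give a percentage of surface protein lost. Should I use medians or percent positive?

Best answer: Plots like yours probably arise when apoptotic cells expose phosphatidylserine, drawing the 11G2 epitope too near the membrane for binding. Staining can almost vanish even as ADAM10 sheds more substrate, so neither statistic establishes protein loss.

That mechanism is inferred, so measure abundance separately. Sort intact annexin-positive and annexin-negative cells, surface-biotinylate equal numbers on ice, quench, lyse and capture with streptavidin. Compare mature ADAM10 on a denaturing blot, including no-biotin and cytosolic-protein controls. Until then, report reduced "11G2 epitope accessibility" and say that abundance is undetermined.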